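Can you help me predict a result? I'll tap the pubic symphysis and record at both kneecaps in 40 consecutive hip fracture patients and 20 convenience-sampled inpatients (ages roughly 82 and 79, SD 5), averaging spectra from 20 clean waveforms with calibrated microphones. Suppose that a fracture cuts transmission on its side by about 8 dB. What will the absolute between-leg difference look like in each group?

Let's draw one tap in the midline and two paths, each running through a hip and femur to a kneecap. Subtracting the two levels in decibels cancels the strength of the tap and much of what the legs share, including body size and general bone quality. We are left with natural asymmetry, differences in microphone coupling and any fracture.

We should ask whether the younger, conveniently chosen controls could create the contrast. Age can affect transmission, but it mostly affects both legs together, and a three-year gap with an SD of five leaves the groups heavily overlapping. To explain 8 dB, asymmetry would have to grow by nearly 3 dB per year, which is implausible. A control with a unilateral hip or knee replacement might be an outlier, but a few such people would not erase the group difference.

Next we consider what taking the absolute value does. Healthy legs never match perfectly, and averaging 20 waveforms reduces tap-to-tap noise without removing anatomical or placement differences. Once we drop the sign, that scatter gives a positive mean. If we take a rough, illustrative SD of 3 dB for the signed difference, controls average about 2.4 dB, while fractures still average about 8 dB because their differences seldom cross zero. Even with an SD of 5 dB, the means would be about 4 and a little over 8. The scatter would have to approach the fracture effect itself to blur the contrast badly.

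So we should expect controls to bunch toward zero with a right-hand tail, averaging roughly 2 to 3 dB, and fracture patients to centre near 8 dB, with the injured side quieter. The groups should clearly differ, probably by roughly 5 to 6 dB in their means, with some overlap between individuals.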